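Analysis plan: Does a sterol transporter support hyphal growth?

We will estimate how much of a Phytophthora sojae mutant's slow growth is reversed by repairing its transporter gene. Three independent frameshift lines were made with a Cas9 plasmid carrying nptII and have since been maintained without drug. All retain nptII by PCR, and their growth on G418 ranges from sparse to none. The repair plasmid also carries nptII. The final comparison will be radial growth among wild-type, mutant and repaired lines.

Untransformed escapes would resemble failed rescue, so recipient choice comes first. We will exclude any line growing even sparsely on 50 μg/ml G418, since partly silenced nptII produces many escapes. Retained DNA is acceptable, because fresh nptII still works beside a fully silent copy. Eligible lines must lack nptII transcript by RT-PCR, controlled with actin and a resistant line. As published experience is slim, each must also give no colonies from no-plasmid protoplasts on G418 despite good drug-free regeneration. Only purified, genotyped transformants expressing the repaired gene will enter the growth comparison.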